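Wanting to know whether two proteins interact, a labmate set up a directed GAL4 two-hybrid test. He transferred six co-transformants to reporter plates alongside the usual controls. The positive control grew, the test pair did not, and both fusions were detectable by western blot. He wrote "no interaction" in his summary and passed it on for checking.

This result is inconclusive. An authentic interaction may switch on reporters in as few as 5–20% of colonies, in which case six picks miss it roughly a quarter to three quarters of the time. His controls cannot expose that. Whether such pairs are common is unclear, so he should measure his own by patching 100 colonies singly, without pooling, alongside 100 from each empty-vector control. He should report the responding fraction. Even a small minority supports interaction if it beats background by Fisher's exact test and does so again in an independent transformation.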